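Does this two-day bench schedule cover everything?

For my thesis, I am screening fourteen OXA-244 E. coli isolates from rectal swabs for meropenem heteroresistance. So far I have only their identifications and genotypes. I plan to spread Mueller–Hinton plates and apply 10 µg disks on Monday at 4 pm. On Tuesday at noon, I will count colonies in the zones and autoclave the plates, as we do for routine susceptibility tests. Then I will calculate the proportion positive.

Best answer: Add Wednesday at 8 am, which is hour 40. Slow survivors can be invisible on Tuesday, so your proportion could come out too low.

On Monday, include a susceptible strain and, if available, disks containing 10 µg meropenem with 5 µg avibactam. On Tuesday, measure, count and photograph, then return everything to 37 °C. Any empty zone is undetermined at that stage. On Wednesday, recount against your pictures. Your numerator is the isolates with discrete E. coli colonies inside the meropenem zone on either day. Those still clear on Wednesday are screen-negative.

Someone may object that meropenem decays during the extra day. Test that concern by keeping the controls for the full period. If the susceptible strain's zone stays clear, decay alone is an unlikely cause, and if it does not, rerun the batch. Growth prevented by avibactam points toward enzyme activity. Susceptibility categories still come from Tuesday's diameters.

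Give both reading times in your thesis. Support for this schedule is slim, so use population analysis profiling before describing any isolate as confirmed heteroresistant.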